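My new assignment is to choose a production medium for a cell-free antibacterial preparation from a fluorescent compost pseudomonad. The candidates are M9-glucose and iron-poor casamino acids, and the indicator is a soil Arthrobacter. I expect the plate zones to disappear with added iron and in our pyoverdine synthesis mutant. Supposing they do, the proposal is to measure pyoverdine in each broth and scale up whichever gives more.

Choosing by pyoverdine yield assumes that pyoverdine is the active ingredient, and those plates cannot establish that. Iron represses the pathway that the mutation breaks, so I would be testing one dependency twice. In P. putida W15Oct28, both treatments can remove antagonism that pyoverdine alone does not explain, and cells can make normal amounts with no detectable activity. I need to check our isolate before filling a fermenter with possibly inactive broth.

1. I will filter iron-poor casamino acid supernatant and load it on C18 that has been activated with methanol and rinsed with water. After a water wash, I will elute with 70% acetonitrile, remove the solvent and check purity by HPLC.

2. The deciding test is to apply this material at the producer's own level, alone and beside the mutant, on the original agar with Arthrobacter. I need solvent and iron-loaded controls. A full zone from pyoverdine alone, lost on iron loading, would establish sequestration and justify choosing by yield. A zone only beside the mutant would send me to look at growth rescue, signalling and synergy.

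3. I will measure both pyoverdine and activity from each medium and from regulatory mutants, comparing all extracts on one agar. Plenty of pigment without inhibition would mean that it is insufficient, though it might contribute.

4. Should pyoverdine fall short, I will extract wild-type and mutant supernatants in parallel with 0.4 volumes of ethyl acetate. Reversed-phase HPLC needs a hold at 100% acetonitrile, since active material may elute only there. I will assay every fraction and the aqueous phase, allowing for yields below a milligram per litre.

5. I will delete other candidate pathways, such as lipopeptide synthesis. A reduced but surviving zone would suggest several contributors.

Until a purified compound reproduces the effect at realistic levels, I will record only the requirement for the gene and low iron, and choose the medium by measured antibacterial activity.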